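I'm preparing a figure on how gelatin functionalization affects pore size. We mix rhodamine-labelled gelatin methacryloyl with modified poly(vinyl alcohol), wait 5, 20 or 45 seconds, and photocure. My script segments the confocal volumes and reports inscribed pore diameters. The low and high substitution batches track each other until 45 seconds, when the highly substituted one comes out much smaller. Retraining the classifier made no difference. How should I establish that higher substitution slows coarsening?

First examine the 45-second pores for trapped gelatin droplets. Any good classifier calls these matrix, so your script mistakes them for walls and can report roughly half the true width in the affected batch alone.

Copy all masks, find gelatin islands completely enclosed by pore space in 3D, count them as pore and recompute. Because this remedy is largely untested, also measure both batches manually, straight across any droplets. Use those values, marked as manual, where droplets touch walls. Claim slower coarsening only if the batches still differ.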